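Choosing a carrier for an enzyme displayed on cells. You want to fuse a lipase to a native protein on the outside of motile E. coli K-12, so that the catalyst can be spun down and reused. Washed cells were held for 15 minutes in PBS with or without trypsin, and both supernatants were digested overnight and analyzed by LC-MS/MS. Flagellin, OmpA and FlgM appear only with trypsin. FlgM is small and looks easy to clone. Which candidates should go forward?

Peptides reach these supernatants by three routes: cleavage of anchored proteins, export of soluble proteins, and lysis. Subtracting the control assumes that the last two contribute equally to both tubes. However, washed cells held briefly in buffer may yield almost no detectable exported protein unless trypsin is present. FlgM, a soluble regulator exported through the flagellum, can therefore pass the subtraction without being anchored. A lipase fused to it could be discarded with the liquid.

Build the shortlist as follows.

1. Confirm that the cells were mid-log and the treatment mild. A starting point is 2 µg/mL trypsin for 15 minutes at 37°C.
2. Confirm that both cell-free supernatants received fresh trypsin for about 20 hours. This makes incomplete digestion an unlikely reason for an empty control, but it does not equalize release or recovery.
3. Before comparing tubes, classify every hit as surface-anchored, secreted or cytoplasmic from its known biology. This step decides the shortlist. Keep OmpA and flagellin as candidates, remove FlgM, and record it as showing protease-dependent recovery.
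4. Assess lysis in each strain and treatment using ribosomal proteins and elongation factor Tu. If FlgM does not track them, leakage is a poor explanation, but anchoring remains unproven.
5. If the cause matters, spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test whether cleavage is needed, and immunoblot pellets and supernatants to follow release. These are proposed checks that have not been validated here.
6. When choosing a fusion site, do not treat regions without peptides as buried. An exposed fold may resist trypsin.

The evidence for this behavior is limited and comes from Salmonella, so its extension to E. coli is an inference from similar export machinery. Before scaling up, verify that lipase activity stays with washed cells.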